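GFP stripped of its lysines accumulates poorly in yeast. The lysines are removed so that chains stalled on ribosomes escape destruction and can aggregate, but the change possibly spoils folding too. Plain extracts then show no aggregates, however many are prepared. When an alteration has a second, unplanned effect, replication reproduces that effect as faithfully as the first.

Consider a worked case in choosing sample size.

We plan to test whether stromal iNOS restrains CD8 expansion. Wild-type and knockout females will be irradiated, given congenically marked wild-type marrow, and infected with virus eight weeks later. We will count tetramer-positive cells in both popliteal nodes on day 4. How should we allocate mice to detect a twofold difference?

A power calculation would assume that the engineered group differs only in the process of interest. The knockout chimera, like the altered GFP, may instead be short of starting material. Inflamed nodes collect their precursors from the blood, and irradiated iNOS-deficient hosts can fail to trap them even though intact knockouts swell normally. The observation rests on few animals, and impaired vasodilation is only a proposed explanation. Still, an expected increase could become a decrease, and larger groups would merely lend confidence to the wrong sign.

Allocate mice to controls before enlarging any group. Eight groups are needed: both chimeras and both unirradiated genotypes, each infected and uninfected. Use a pilot to size them for comparing swelling as well as specific counts. Analyse swelling first, using the group-by-infection interaction on log total and bystander counts, with confidence intervals. Proceed to expansion only if trapping is comparable. Otherwise, leave the stromal effect undecided, since converting to frequencies cannot restore equal priming conditions.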